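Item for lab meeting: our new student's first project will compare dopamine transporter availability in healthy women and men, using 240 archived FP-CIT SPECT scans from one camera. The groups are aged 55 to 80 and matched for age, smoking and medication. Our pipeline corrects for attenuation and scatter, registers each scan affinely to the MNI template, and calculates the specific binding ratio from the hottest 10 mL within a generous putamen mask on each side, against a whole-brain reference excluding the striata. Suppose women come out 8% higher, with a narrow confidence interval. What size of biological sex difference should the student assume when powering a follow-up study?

I need to know what an 8% higher ratio would measure. A putamen is roughly 4 to 5 mL, and SPECT blurs over about a centimetre, so the hottest 10 mL contains the structure plus a good deal of its surroundings. The mean therefore reflects transporter concentration, the fraction of that volume occupied by putamen, and the counts lost to blur. A relatively larger putamen looks just like a denser one.

I can set aside scanner differences, age, smoking and medication, given the single camera and matching. Attenuation and scatter correction should remove most of the direct effect of head size on counts. Anatomy remains, and it differs systematically by sex.

Does registration fix that? Women's intracranial volumes are roughly a tenth smaller, so the affine transform enlarges their images more, and 10 mL in the template covers less native tissue. That would be fair if putamen volume scaled exactly with the head. As I recall, it scales less than proportionally, and older men tend to show somewhat more atrophy. Both would leave women with more putamen in the sampled volume, raising their ratio at identical transporter concentration. A few percent difference in relative volume would be a substantial share of the result.

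Other effects run the opposite way. Smaller structures lose more signal to blur, and extra cerebrospinal fluid in men's reference region would lower their denominator. I cannot assume these cancel, or recover the net bias from the information given. The narrow interval only tells me that the combined effect is precisely measured.

Powering on 8% thus risks building the study around a difference that is partly, perhaps largely, anatomical, and I would take no biological effect size from these scans alone. The student should power for the smallest difference worth detecting, say 4% as a judgement call, and include individual MRI for partial-volume correction in the follow-up.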